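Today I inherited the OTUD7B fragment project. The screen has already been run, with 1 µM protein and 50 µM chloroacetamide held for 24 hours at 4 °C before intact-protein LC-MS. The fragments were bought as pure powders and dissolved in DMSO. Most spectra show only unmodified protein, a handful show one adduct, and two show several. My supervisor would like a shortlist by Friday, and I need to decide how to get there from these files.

The target makes me pause, because OTUD7B can lose its MS signal when hydroxylamine is carried into the incubation. That happens when crude reaction mixtures are quenched to destroy leftover activated ester. Leaving them unquenched brings its own need for reagent-only controls, since the ester can acylate protein.

Our stocks came from pure powders, so neither ester nor quencher was in those wells. I have no reason to add a hydroxylamine test or repeat the screen, and I can read the spectra in the normal way.

For each well, I will check that the adduct matches the fragment's mass minus HCl, then divide its intensity by the total for modified and unmodified protein. The two compounds with several adducts come off the list as probably too reactive. The single labellers get ranked by that fraction, and the strongest make Friday's shortlist. I will recommend repeating those and profiling them in lysate, because labelling one recombinant protein does not establish selectivity.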